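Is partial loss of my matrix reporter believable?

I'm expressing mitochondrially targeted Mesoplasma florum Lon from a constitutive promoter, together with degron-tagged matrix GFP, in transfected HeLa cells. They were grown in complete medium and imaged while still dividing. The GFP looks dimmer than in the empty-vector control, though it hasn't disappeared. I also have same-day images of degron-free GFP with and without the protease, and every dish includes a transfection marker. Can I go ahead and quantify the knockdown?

Best answer: Yes, use the images you have. Well-fed, dividing cultures are a problem for this protease in ade2 budding yeast, where degradation appears only after adenine runs low and growth slows. Yours are human cells, in which it can degrade a tagged reporter without adenine withdrawal. There is no reason to change your medium or starve the cultures.

Select cells by the transfection marker, since choosing them by GFP would discard those with the greatest loss. Measure background-subtracted mitochondrial GFP in unsaturated images taken with identical settings. For each independent transfection, calculate fractional loss as 1 − (mean signal with protease ÷ mean signal with empty vector).

Do the same for the degron-free pair. If the tagged reporter falls while the untagged one holds steady, the ordinary reading of tag-dependent degradation is appropriate. If both fall, look for a general effect on expression or import.

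Partial loss is normal in transfected human cells, roughly a third to a little over half. Report your own estimate with its variation across independent transfections.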